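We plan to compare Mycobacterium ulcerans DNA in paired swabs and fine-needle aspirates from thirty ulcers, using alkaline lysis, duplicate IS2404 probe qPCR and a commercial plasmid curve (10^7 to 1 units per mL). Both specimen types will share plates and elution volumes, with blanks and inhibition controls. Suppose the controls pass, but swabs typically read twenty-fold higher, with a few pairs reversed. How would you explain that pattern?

I start with what the probe responds to, which is IS2404 DNA reaching the well, whether from live bacilli, dead ones or debris. With equal elution volumes, the comparison reflects the target recovered per specimen. Twenty-fold is about 4.3 cycles, and if the two methods recovered the same amount, I would expect the paired differences to scatter around zero.

Could the plasmid curve create that gap? A plasmid can amplify differently from genomic DNA extracted from tissue, but both specimens contain the same genomic target and are read against the same curve, so a constant offset cancels. A slope error only rescales the gap. If the true amplification were 1.9-fold per cycle while the curve assumed doubling, twenty-fold would become roughly sixteen-fold. To invent the difference, aspirates would have to amplify much worse than swabs, perhaps because of blood, and the passing inhibition controls argue against that. The roughly two hundred IS2404 copies per genome also cancel within a pair.

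I also wonder whether something else on an open ulcer could supply the signal. Some related mycobacteria carry IS2404, but they are an implausible source of a consistent excess across these patients, and clean blanks argue against laboratory contamination.

That leaves what each tool collects. M. ulcerans lies largely in extracellular clumps in necrotic subcutaneous tissue, especially beneath the undermined edge. A swab sweeps a broad area of that material, whereas a needle takes a tiny volume along a narrow track. It will often miss the richest patches, but occasionally hit one.

I would therefore read this as a real sampling difference, with swabs typically recovering about twenty times more M. ulcerans DNA from these ulcers. The few reversals are what I would expect when a needle hits a dense focus or a swab makes poor contact. The result supports swabbing ulcers for PCR, although it does not measure viable bacilli or their density per gram of tissue.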